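Dear student,

Two things that arrive at the same place on a measuring scale are usually reported as one.

Chemists meet this when measuring arginine by anion-exchange chromatography. Unwashed glass vials contribute a peak, probably from surface material, that emerges almost with the amino acid. It gets counted as arginine, and dilute samples read high.

Enzymologists meet it when inferring where an RNA began from its length. A polymerase that slips past its intended stop makes a longer product, which can match one begun further upstream, so upstream initiation is overestimated.

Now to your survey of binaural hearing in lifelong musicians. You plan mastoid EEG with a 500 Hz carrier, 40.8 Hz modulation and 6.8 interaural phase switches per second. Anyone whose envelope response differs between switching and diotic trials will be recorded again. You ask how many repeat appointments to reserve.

That depends on whether your deciding peak has a single source, since a second would be silently included. The envelope response is your arginine, or upstream RNA. The intruder is the switching response's sixth harmonic, also at 40.8 Hz. Unlike vial residue, it can't be washed away, so you could recall people and get the same mismatch.

Expect switching to raise the measured amplitude modestly, possibly through that harmonic, although a lone phase change can lower it. Don't subtract an estimated magnitude, because phase matters. Modulate at 81.6 Hz, where the harmonics have faded, check 74.8 and 88.4 Hz for leftover peaks in a pilot, and reserve appointments from that pilot's failure rate.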